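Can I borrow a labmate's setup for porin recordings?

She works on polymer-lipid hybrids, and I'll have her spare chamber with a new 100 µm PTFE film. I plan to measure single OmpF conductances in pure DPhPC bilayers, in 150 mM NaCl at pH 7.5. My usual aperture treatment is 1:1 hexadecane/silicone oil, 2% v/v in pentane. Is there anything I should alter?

**Best answer:** Keep your recipe. That oil mixture gives leaky membranes when DPhPC is blended 1:1 with a short polybutadiene-b-poly(ethylene oxide), and that hybrid calls for 4% hexadecane alone. Your bilayers are pure DPhPC, which seals with either pretreatment.

Apply your usual drop, let the pentane evaporate for about two minutes and form the membrane. Check for a leak below roughly 10 pA at 100 mV and a capacitance consistent with a bilayer. Then add OmpF and record as you normally would.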